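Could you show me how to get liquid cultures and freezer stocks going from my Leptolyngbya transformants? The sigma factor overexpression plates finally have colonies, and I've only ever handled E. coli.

Start small and dim, and expect weeks of growth. Restreak four to six colonies on selective BG-11, since untransformed filaments can survive tangled among resistant ones. If you conjugated, check for leftover E. coli on LB at 30 °C in the dark.

Move a visible tuft from each regrown patch into 5 ml BG-11 with half the plate's antibiotic concentration. With a replicating plasmid, also try twofold steps down to about 1/32 of the plate dose, alongside untransformed cells, since strong selection may raise copy number and make the sigma factor toxic. Shake gently at 28 to 30 °C under 15 to 30 µmol photons/m²/s, leaving out any inducer. Once clearly green, usually in one to three weeks, dilute about 1:5 at the same dose. Settle on one that stops untransformed cells but allows several transfers without lysis (blue or pink supernatant), as early growth can mislead. Clumps are normal, so break them up by pipetting. If transfers bleach, use more biomass and less light.

To freeze, pellet about 10 ml of healthy culture, resuspend in 1 ml fresh BG-11 with 5 to 8% DMSO, and cool slowly to −80 °C in a freezing container. Make several vials per clone. Revive by thawing quickly, washing out the DMSO and keeping the cells in very dim light for two days before restoring selection. Keep your plates until a test vial has regrown.

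Freeze early and confirm the insert by PCR and sequencing, because sigma factor overexpression can favor mutants that have inactivated the construct.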